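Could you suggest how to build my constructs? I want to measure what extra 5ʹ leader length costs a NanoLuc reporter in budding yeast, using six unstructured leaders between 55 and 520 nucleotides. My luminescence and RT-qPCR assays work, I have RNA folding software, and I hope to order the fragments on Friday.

Most people would minimize folding in one long leader and trim it. That can enrich repressive cytosine-rich motifs, which multiply with length and can inflate its apparent cost severalfold.

Instead, exclude those motifs and upstream start codons while optimizing, junctions included. Without a motif list, forbid adjacent cytosines, though that shortcut is untested. Keep the first 45 nucleotides and start context identical, adding length between them so recruitment stays comparable.

Tentatively expect protein per mRNA to halve across your range. If it falls much further, redesign suspect segments at unchanged length and remeasure.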